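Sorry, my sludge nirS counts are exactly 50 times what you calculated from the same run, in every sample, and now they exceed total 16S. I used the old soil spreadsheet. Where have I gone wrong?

An exact factor of 50 in every sample points to the calculation, so the run itself should be fine. My best bet is that the soil spreadsheet applies a conversion your numbers already include, such as multiplying by a 50 µL elution volume, or by 100 µL eluted over 2 µL of template.

The next candidate is a leftover 1:50 dilution factor from the soil extracts. Otherwise, check the sample amount and units, since the sheet may still divide by a soil mass or apply a dry weight correction. Sludge at 2% solids gives exactly 50 times more copies per gram dry than per gram wet.

To find it, take one sample and start from the instrument's copies per reaction. Divide by the template volume, multiply by the actual dilution factor and elution volume, then divide by the amount of sludge extracted. Compare each step with the sheet, clicking into the formulas because constants may be typed inside them. If we already differ at copies per reaction, check the values entered for the standards.

Correct the responsible cell in a fresh sludge copy, and put 16S through the same calculation in the same units. nirS should then fall well below it.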